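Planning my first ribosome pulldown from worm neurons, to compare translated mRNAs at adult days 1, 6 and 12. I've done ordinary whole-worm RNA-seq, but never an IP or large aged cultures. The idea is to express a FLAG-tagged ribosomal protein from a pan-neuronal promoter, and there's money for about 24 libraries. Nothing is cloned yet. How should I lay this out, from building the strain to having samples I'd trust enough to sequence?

I'd spend the 24 libraries on three ages and four independent cultures, each with an IP and its matched input. Inputs help separate neuronal changes from whole-animal ones, and untagged controls can be checked by qPCR. Allow about six months.

Put 3xFLAG on the C terminus of RPL-22, driven by rgef-1p, and insert it as a single copy by MosSCI or CRISPR. Avoid the unc-54 3' UTR, which can give gut expression. I'd also avoid rab-3p, which can turn on in the intestine from about day 5 and make gut mRNAs look like age-related neuronal changes. Outcross, confirm normal movement and lifespan, and whichever promoter you use, check by immunostaining that the tag is still confined to neurons at days 6 and 12. Ask around first, as an existing strain could save two months.

Start with roughly 20,000 to 50,000 synchronized worms per sample on well-fed plates at 20°C, with extra for day 12 losses, and split each culture across all three ages. I'd remove progeny by daily settling or filtering, since contaminating larvae are rich in neurons. FUdR at 50 µM from late L4 is easier, but can affect aging. Wash quickly in buffer with 100 µg/ml cycloheximide and freeze as pellets in liquid nitrogen.

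Grind frozen and thaw into 20 mM HEPES pH 7.4, 150 mM KCl, 10 mM MgCl2 and 1% NP-40, with cycloheximide and RNase and protease inhibitors. Leave out EDTA, which dissociates ribosomes. Clear the lysate, save 5% as input, and bind to anti-FLAG magnetic beads for two hours at 4°C. Wash four times with 350 mM KCl in the same buffer, then extract RNA directly from the beads.

Pilot days 1 and 12 alongside untagged N2. Look for intact rRNA, much less RNA from N2, severalfold enrichment of snb-1 and unc-119, and depletion of myo-3 and ges-1 at both ages. If background is high, preclear and shorten binding, and if yield is low, scale up. Once day 12 passes, collect the real samples and process all ages from each replicate together. Expect nanograms, so use one low-input library kit throughout, with about 30 million reads each.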